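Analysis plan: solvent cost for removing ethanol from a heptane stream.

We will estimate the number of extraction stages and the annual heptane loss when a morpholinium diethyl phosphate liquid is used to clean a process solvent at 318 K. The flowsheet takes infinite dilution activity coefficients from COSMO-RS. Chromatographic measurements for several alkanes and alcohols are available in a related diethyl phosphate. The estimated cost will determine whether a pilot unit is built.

Ordinarily BP-TZVPD-FINE would be used throughout, but in these liquids it overestimates alkane coefficients roughly tenfold, which would conceal heptane losses. It does best for alcohols, ketones and ethers, so we provisionally assign it to ethanol. Heptane gets the cheapest level, BP-SVP-AM1, which underestimates hydrocarbons less than BP-TZVP does. Because findings vary among laboratories, we will check all three against the measurements on an ion-pair basis, selecting for each family the lowest root mean square of ln(predicted/measured). Costs will also be calculated with each coefficient doubled and halved.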